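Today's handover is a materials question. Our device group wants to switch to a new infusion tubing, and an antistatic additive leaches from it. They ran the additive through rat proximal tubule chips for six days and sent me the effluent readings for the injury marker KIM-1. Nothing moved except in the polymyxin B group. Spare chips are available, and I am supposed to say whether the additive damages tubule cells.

The usual move is to accept the negative because the control worked, but that control vouches only for polymyxin-type damage. Another chemical can kill human tubule cells and leave KIM-1 unchanged even at tenfold higher concentration. How often, or whether rat cells do likewise, is unclear. I'll therefore repeat the exposure and run live/dead staining inside every chip, including controls. Since plastic may soak up the additive, I also need LC–MS/MS for parent and metabolites in feed, effluent and cells. I'll write "no detectable injury" only with unchanged viability and proven delivery.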